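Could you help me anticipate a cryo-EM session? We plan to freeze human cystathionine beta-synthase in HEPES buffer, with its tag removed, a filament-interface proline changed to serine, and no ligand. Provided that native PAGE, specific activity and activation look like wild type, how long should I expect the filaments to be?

You would be predicting an end product from signs that don't require it, and those can look fine when the last step fails. T cell engineers meet this when a marker stains brightly although the receptor encoded on the same transcript is, inexplicably, almost absent.

Your marker is activity, which dimers supply unaided, and gel bands won't establish filaments in ice either. You could badly overestimate length and set up tracing for nothing.

There may be no filaments at all. Evidence is preliminary, but an interface variant can pass your three checks and appear almost entirely as dimers. That proline's location is the better warning, especially if the protein melts below wild type, so measure that. Blob-pick single particles first, boxing at 1.5–2 times the dimer's length, and add tracing only if filaments turn up.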